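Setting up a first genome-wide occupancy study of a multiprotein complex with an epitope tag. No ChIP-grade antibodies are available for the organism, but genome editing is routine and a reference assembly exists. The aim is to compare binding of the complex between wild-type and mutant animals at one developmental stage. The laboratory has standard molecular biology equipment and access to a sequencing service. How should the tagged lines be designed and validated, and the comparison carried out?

Tag the endogenous genes for two subunits in separate lines, and compare wild type and mutant by ChIP-seq with an untagged control. Choose stable subunits unique to the complex, excluding the one you are mutating. A subunit that also belongs to another complex can stay or increase at a site that yours has left. If only one is unique, profile both in each genotype and judge changes by the unique one. Sites bound by both are your best evidence for the complex itself.

I'd use 3xFLAG with a short flexible linker, at a terminus that is shared by all isoforms and clear of conserved domains and predicted interfaces. V5 or HA is a good substitute if FLAG gives high background, while GFP is useful if you also want imaging. Trying both termini at the outset can save a generation.

Recover two independent lines per tag, sequence across the whole insertion, and outcross them. Check that homozygotes have normal viability, fertility and development, that a western shows the expected band, and that a partner co-immunoprecipitates. Then cross the same tagged allele into the mutant. Recheck protein abundance there, since destabilization can look like failed recruitment, and confirm that the tag doesn't modify the phenotype.

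Pilot with roughly five to ten million cells' worth of tissue, fixed in 1% formaldehyde for ten minutes and sheared to 200 to 500 bp. Use 2 to 5 µg of antibody with protein G beads. Animals with a cuticle or eggshell need disruption or permeabilization for fixation. If enrichment is weak, add 2 mM DSG for 30 minutes before the formaldehyde. Test likely targets by qPCR, or sequence a small pilot if none are known. CUT&RUN is the better choice if material is scarce or you lack a sonicator.

Collect at least three independent pools per genotype, matched by developmental landmarks because mutants often lag, and process the genotypes together. Include inputs, untagged IPs and, to detect global loss, a fixed proportion of tagged chromatin from another species. Sequence 20 to 30 million read pairs each, call peaks with MACS, remove those seen in untagged animals, and compare counts across the combined peak set in DESeq2 with spike-in scaling. Confirm the main changes by qPCR in the second independent line.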